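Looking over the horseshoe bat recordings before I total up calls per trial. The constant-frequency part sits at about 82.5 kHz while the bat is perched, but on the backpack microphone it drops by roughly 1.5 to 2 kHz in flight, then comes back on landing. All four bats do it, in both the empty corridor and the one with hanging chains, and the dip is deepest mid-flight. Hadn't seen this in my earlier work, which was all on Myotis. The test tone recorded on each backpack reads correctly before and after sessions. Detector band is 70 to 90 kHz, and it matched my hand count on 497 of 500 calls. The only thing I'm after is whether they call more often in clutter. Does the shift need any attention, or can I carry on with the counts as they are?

You can carry on with the counts as they are. The shift is Doppler shift compensation, which is normal in horseshoe bats. A flying bat lowers its call so that the echoes, raised in frequency by its own motion, return in the narrow band where its hearing is most sharply tuned. Myotis use broadband sweeps and don't compensate this way, which is why you haven't met it before.

The size fits too. At 82.5 kHz, a drop of 1.5 to 2 kHz corresponds to flying at about 3 to 4 m/s, and it should be deepest mid-flight, where the bat is fastest. The constant-frequency part only falls to around 80.5 kHz, well inside your detector band, and agreement on 497 of 500 calls shows the counting is working.

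For the clutter comparison, give calls per second of flight alongside calls per trial, since bats may slow down among the chains and accumulate more calls simply by taking longer. Compare the two conditions within each of the four bats. One sentence in the methods will cover the frequency shift.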